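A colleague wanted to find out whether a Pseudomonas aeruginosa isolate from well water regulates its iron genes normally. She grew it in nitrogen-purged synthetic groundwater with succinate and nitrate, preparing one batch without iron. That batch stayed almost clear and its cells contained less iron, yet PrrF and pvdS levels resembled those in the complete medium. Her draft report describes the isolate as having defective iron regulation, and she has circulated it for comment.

The telling detail is that these cells were respiring nitrate and barely growing. Under those conditions, even normal P. aeruginosa can become iron-poor without appreciably inducing PrrF or pvdS, so no defect has been shown.

She should repeat the experiment with 5 µM Fe(II), 1 mM calcium, and 0, 10, or 20 µM calprotectin, sampling at about 8 hours. This Fe(II)-binding protein can produce strong induction while allowing growth. Because findings elsewhere are mixed, she should verify rising counts and transcripts in a reference strain before judging her isolate.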